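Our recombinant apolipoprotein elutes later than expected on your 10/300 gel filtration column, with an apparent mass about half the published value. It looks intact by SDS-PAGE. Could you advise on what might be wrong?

The likeliest cause is weak hydrophobic binding to the resin, which is common with lipid-free apolipoproteins, particularly if the peak tails or recovery is low. Try about 150 mM NaCl if you currently use more, or add 5 to 10% isopropanol as a test. Earlier elution would support this.

Also check whether the published value describes an oligomer or a lipid-bound particle. Many apolipoproteins dissociate on dilution, so inject at fivefold higher concentration. An earlier, still symmetrical peak suggests self-association, and your protein may be fine.

Rerun the standards in the same buffer to exclude a calibration error. If the discrepancy remains, SEC-MALS or analytical ultracentrifugation will give a mass independent of retention.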